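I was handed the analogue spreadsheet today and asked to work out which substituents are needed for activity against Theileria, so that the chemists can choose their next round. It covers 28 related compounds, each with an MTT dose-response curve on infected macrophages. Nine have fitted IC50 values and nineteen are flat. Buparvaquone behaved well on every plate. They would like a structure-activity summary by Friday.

The natural first move is to compare the nine with the nineteen, but that would only map effects on macrophage viability. A flat curve can conceal parasite loss on the scale of buparvaquone's, because host growth can carry on for days. I could end up steering the chemists away from their best analogues.

I will first have all 28 stained for parasite nuclei beside vehicle and buparvaquone, scoring at least 50 cells each in three experiments. Then I will compare substituents using 1 − (treated/vehicle nuclei per cell). Until then, no analogue gets labelled inactive.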